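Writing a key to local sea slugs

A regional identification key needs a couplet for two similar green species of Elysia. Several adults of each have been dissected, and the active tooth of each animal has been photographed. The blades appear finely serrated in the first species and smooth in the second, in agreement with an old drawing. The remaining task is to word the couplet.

A couplet reading "teeth serrated" against "teeth smooth" could send members of one species to different names. Both edges can occur in a single radula, and an old descending tooth may bear denticles that the active tooth lacks.

Test the character first. Lay each radula on its side and number the teeth outward from the active one. By scanning electron microscopy, inspect the whole edge of every accessible, fully formed tooth, **continuing to the ends of both limbs even when the first teeth agree**. Record each position as denticulate, smooth or unscorable (hidden, dirty or broken), tilting before accepting smoothness. Tally denticulate over scorable teeth per limb and animal.

Call a radula smooth only if neither limb shows denticles, and state coverage and resolution. The old drawing remains unconfirmed if based on light microscopy or one tooth.

If any animal has both states, describe and illustrate them, then build the couplet on tooth tip shape, pericardium, dorsal sinuses or reproductive anatomy, checked against DNA. The frequency of mixed radulae is unknown, so examine all the adults available.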